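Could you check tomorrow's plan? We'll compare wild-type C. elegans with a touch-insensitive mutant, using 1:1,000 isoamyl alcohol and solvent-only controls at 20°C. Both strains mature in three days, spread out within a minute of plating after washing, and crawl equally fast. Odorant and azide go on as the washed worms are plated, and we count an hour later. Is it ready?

Scoring a mutant on wild type's schedule always makes me pause, because an animal that is merely delayed can be recorded as unresponsive. The touch mutant mec-4 is a case in point. It clumps for about 15 minutes after washing, and so probably loses out while the odor spreads and evaporates. With that strain, you would let everyone disperse before adding odorant.

The trouble comes from the late departure, though, and your mutant leaves promptly and travels at normal speed. Both strains will meet the same gradient with the same time to follow it. Go ahead as written, with odorant and azide at plating and the count at one hour.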